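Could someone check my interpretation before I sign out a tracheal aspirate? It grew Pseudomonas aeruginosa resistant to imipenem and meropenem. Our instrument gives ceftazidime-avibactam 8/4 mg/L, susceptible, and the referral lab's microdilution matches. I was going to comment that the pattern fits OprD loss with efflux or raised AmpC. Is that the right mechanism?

It may be, but get PCR or lateral flow testing for VIM, IMP and NDM before anyone starts that drug. These enzymes depend on zinc, and normal media apparently leave some producers looking susceptible, even by microdilution. Expect roughly one P. aeruginosa carrier in ten to thirty to read susceptible. Rates differ among collections, and no species is exempt from direct testing. If yours is positive, alert the clinicians that the MIC cannot be trusted. Then confirm activity by EDTA-modified carbapenem inactivation before assuming zinc is responsible, because the gene itself might be defective.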